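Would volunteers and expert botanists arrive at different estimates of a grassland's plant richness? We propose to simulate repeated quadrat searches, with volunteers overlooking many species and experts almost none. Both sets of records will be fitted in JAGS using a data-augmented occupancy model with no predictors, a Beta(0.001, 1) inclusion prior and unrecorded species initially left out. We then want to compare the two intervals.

Each richness draw equals the recorded species plus the unrecorded ones currently included. Experts leave almost none unrecorded, and here such surveys yield the worst R-hat values, which long runs can fail to remove.

Since the recorded count is fixed, chains can disagree on richness only through inclusion. Therefore vary that start: add a chain with unrecorded species included, keep the same burn-in, and tabulate richness by chain. Check community-level occupancy and detection separately. Compare expert and volunteer intervals only if those parameters converge and the chains agree. If the expert chains stick apart, report that instead.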